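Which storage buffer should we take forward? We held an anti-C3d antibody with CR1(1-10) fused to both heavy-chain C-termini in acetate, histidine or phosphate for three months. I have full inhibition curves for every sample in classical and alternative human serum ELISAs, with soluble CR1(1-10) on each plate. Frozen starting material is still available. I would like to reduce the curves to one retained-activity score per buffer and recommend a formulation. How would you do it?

Keep a separate score for each pathway, because healthy material has a different baseline in each. Two CR1 units suggest twice the monomer's potency, and that is about right for the classical pathway. In the alternative pathway, expect roughly 6 to 12 times, probably because both units engage clustered C3b. A sample reading twofold in both assays may therefore be badly damaged.

1. Express concentrations as moles of intact protein. Confirm that sample and monomer had identical serum dilution and that curves reach both plateaus.
2. Calculate R = IC50(monomer) / IC50(fusion) within each plate, separately by pathway. Include the frozen starting material, rerunning it alongside if necessary.
3. Check that starting material against provisional ranges of 4 to 15 for alternative and 1 to 3 for classical. These are judgments allowing for assay noise. When you have independent runs of verified lots, replace them with mean log R plus or minus three standard deviations.
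4. Divide each stored sample's R by the starting material's R for the same pathway. These are your two retained-activity scores. Do not average them.
5. Read the ratios together. An alternative R of 1 to 3 suggests lost bivalency even if classical passes, so look for clipping by SDS-PAGE or intact mass. If both are low, suspect overestimated concentration or general inactivation. If either is above range, check for aggregation, concentration error or degraded monomer.
6. Confirm the leading buffers by hemolysis, and measure C3d binding separately, since high potency does not demonstrate targeting.

Choose the buffer that preserves both ratios, paying most attention to the alternative result, where losing one arm should show most clearly. The avidity explanation is inferred, and the 6 to 12 range comes from one protein family, so your own verified material is the better long-term benchmark.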